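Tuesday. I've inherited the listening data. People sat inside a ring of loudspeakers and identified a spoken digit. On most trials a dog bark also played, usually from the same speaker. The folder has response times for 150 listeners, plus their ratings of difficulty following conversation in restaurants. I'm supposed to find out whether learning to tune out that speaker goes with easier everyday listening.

The more a bark grabs someone's attention, the more time they can save by suppressing it. So my obvious score, other-speaker minus usual-speaker time, will partly measure capture, and capture could easily explain restaurant trouble by itself.

That means I need the bark-free trials. I'll take correct responses and spend half the other-speaker trials on the saving, S, and half on C, other-speaker minus bark-free time. That way they won't share noise. With ratings as Y, I'll put rSY next to (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)] and bootstrap the intervals.

Does S even rank ordinary listeners consistently? A few extreme ones could make it seem so. I'll plot odd against even scores, mark minimum covariance determinant squared distances beyond 13.8, and calculate reliability and both correlations with those listeners in and out.

I'll only write "learning" if the relationship gets through both checks. If reliability is near zero, a null tells me nothing. This reasoning comes mostly from visual search, so I must see how closely S tracks C here.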